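A working Gs-coupled designer receptor (Gs-DREADD) can look dead if you judge it by c-fos. In mouse AgRP neurons, two hours after the agonist CNO, Gs-DREADD activation raises phosphorylated CREB (pCREB) with no detectable rise in c-fos, although the same receptor drives days of feeding. Gq-DREADD activation gives the opposite pattern, with strong c-fos and no detectable rise in pCREB. CREB regulates the Fos gene, but its phosphorylation does not guarantee a detectable rise in c-fos staining. Why the two separate here is unknown. Be alert whenever you plan to confirm Gs signalling with c-fos, especially with a protocol or effect size borrowed from Gq work. You risk discarding a good construct, excluding animals that responded, or sizing a study around a difference that you will not find.

1. Make pCREB your primary readout of activation. Give CNO at 1 mg/kg intraperitoneally and collect tissue two hours later. For each animal, score the percentage of receptor-positive cells that stain for pCREB. Compare with receptor-expressing animals given saline, and include reporter-only animals given CNO.

2. Use freely fed animals. A 20-hour fast raises pCREB in these neurons by itself, so keep fasted tissue as a separate positive control.

3. Run a pilot before committing a cohort. Give about three receptor-expressing animals CNO and three saline, then stain adjacent sections for pCREB and c-fos alongside known positive tissue. If the receptor's fluorescent tag is too dim to identify the cells, immunostaining the tag is a workable option.

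4. Size the staining experiment on the pilot's pCREB difference and its variation between animals. Do not borrow a c-fos effect size from a Gq experiment. Size any other outcome, such as feeding, on its own expected effect.

5. Keep c-fos secondary, and never exclude an animal or reject a Gs construct just because c-fos is absent.

This pattern is established for one pair of receptors in one cell type, at the dose and time above. It may or may not hold for other cells, doses, times, expression levels, constructs or native Gs-coupled receptors, so do not assume that c-fos is reliable there. In those settings, pilot both markers, with pCREB as your first candidate. Unless your own pilot shows that c-fos tracks activation, do not use it to decide whether Gs signalling worked.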